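A hasty reader takes a straight plot of relaxation rate against concentration as proof that an MRI contrast probe has one potency. Yet peptide-bearing probes can become more potent as concentration rises, probably by associating. Forcing one slope through the points then exaggerates their performance when dilute.

NMR binding fits can be equally persuasive. They usually require free and bound protein signals to relax at one rate. If the bound signal relaxes faster, the fit reports too little complex and too large a dissociation constant. Both analyses hide an incorrect constraint inside a plausible number.

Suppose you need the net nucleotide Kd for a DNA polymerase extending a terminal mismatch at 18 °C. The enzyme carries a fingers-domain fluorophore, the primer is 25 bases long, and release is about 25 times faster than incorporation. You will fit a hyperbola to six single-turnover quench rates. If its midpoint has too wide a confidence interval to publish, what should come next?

Before narrowing the interval, find the constraint whose failure would displace the whole estimate.

| Case | Imposed | Possibly omitted | Distorted |
|---|---|---|---|
| MRI | Constant potency | Association | Dilute potency |
| NMR | Equal relaxation | Faster bound relaxation | Bound fraction |
| Polymerase | Rate follows occupancy | Activation by a second nucleotide | Inferred Kd |

If rates go on climbing once the active site is full, more quench points will give a precise value that understates affinity. Nor will freeing another parameter suffice, since product data alone may fit either model.

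Even with slow chemistry and a clean hyperbola, the midpoint can be some four to thirteen times the net Kd. The evidence is confined to one polymerase and mismatch, so test yours:

- Titrate fluorescence with a dideoxy primer, beginning far below the midpoint.
- Run stopped-flow from tens of micromolar to several millimolar at constant free magnesium, using both dideoxy and normal primers.
- Fit these and the quench data globally, trying a nucleotide-activated branch only if the gap persists.
- Report net Kd and midpoint separately, naming the primer.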